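A hasty reader, seeing DNA cut by the methylation-sensitive enzyme Eco72I, would declare it unmethylated. But a methyl group on one strand gives only partial protection, for unknown reasons, and roughly half of such molecules are cut overnight.

A similar mistake awaits botanists using an inducible gene for the hormone auxin. Even without inducer, the gene can be expressed enough to stimulate growth, so induction seems to achieve nothing. The two cases share a pattern: a condition counted as zero supports substantial activity.

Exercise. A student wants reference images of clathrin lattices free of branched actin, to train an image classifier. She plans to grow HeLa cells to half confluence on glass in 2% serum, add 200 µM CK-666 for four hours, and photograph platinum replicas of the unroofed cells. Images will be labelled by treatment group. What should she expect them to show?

Solution. Her labels equate suppressing an activity with removing it, although a reduced activity can leave a considerable product. Drug-bound Arp2/3 is supposed to be as inert as the protected DNA or the uninduced gene, and branched networks would be her unexpected fragments or growth. Her negative set would read high, teaching the classifier to call branched actin absent.

The analogies cannot say how much will remain, and 2% serum may sound low. In fact, she should expect abundant branched networks anywhere from 2% to 10%. Serum might weaken the drug or drive Arp2/3 harder.

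She should lower it to 0.1% for about 18 hours and keep it there during the four hours with 200 µM CK-666. Her comparison images should come from equally starved cells given DMSO, because starvation alters lattice size. Unbranched filaments and a few small networks will persist even then, so she should score each lattice for adjoining branches in the micrograph before labelling it.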